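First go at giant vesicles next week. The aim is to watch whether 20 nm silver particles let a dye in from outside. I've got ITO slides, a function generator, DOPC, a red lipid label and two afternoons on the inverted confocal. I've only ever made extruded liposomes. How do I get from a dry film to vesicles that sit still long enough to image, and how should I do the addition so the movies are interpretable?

Electroform in sucrose, then settle the vesicles in glucose.

1. Spread 10 µL of 1 mg/mL DOPC in chloroform, with 0.2 mol% label, on each conductive face. Dry under vacuum for an hour.
2. Assemble with a 2 mm spacer and 200 mM sucrose. Apply a 10 Hz sine wave, 2 V peak to peak, for two hours, ideally that morning.
3. Coat the coverslip with 1 mg/mL BSA to prevent bursting, then rinse thoroughly.
4. Using a cut tip, dilute tenfold into osmotically matched glucose containing 10 µM calcein. Allow 20 minutes to settle.
5. Record a baseline on dark, single-walled vesicles, then gently add a tenth volume of particles in the same glucose and dye. Image every 10 seconds for 30 minutes at low power.

Spend the first afternoon on particle-free additions, including particle filtrate to test dissolved silver.

If no dye enters, try osmotically matched NaCl (about 100 mM) outside, with and without particles. Citrate-stabilised gold can need salt to cause leakage, though silver may differ.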